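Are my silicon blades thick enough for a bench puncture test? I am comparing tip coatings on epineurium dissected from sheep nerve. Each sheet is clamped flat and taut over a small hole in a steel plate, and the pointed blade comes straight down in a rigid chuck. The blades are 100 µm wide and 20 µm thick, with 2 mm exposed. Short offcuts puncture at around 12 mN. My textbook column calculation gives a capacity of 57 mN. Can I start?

Best answer: Yes. Your figure comes from π²EI/(KL)² with K = 0.7, which assumes that the tip stays pinned. That assumption is unreliable on whole nerves and ganglia, whose curved surfaces let the point slide or roll away beneath it. For those you would start from K = 2 and need about double the thickness.

Your sheath is clamped flat and loaded at right angles, so it offers no slope to slide down and cannot roll. Keep K = 0.7. You have nearly five times the required force available, so go ahead with the coating comparison.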